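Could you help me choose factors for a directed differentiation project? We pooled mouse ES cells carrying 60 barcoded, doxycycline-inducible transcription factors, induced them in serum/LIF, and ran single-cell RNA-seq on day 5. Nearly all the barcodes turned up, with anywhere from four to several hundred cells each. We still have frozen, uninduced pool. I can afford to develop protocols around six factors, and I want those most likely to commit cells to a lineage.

Before choosing, thaw the pool and sequence it 24 hours after induction. Potent factors change expression within a day, even in LIF. Their cells then divide less and die more while undifferentiated neighbors multiply, so your four-cell barcodes may include the best candidates.

1. Remove the screened factors' own genes and compute about 50 principal components.
2. Score each cell's distance from the control centroid, subtracting the controls' mean distance and dividing by their standard deviation.
3. Compare each factor with controls by Mann–Whitney test, requiring adjusted P < 0.01.
4. Repeat with pluripotency and lineage gene sets, checking separately that the former fall and the latter rise.

Build your shortlist from these hits, including any that are missing on day 5. Retest the scarce ones in separate wells.

An early profile shows only the beginning of a program, so test commitment next. Induce each candidate for three days, withdraw doxycycline, and profile on day 7. Support for that pulse length is limited, so try others alongside it. Choose six whose lineage programs persist.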